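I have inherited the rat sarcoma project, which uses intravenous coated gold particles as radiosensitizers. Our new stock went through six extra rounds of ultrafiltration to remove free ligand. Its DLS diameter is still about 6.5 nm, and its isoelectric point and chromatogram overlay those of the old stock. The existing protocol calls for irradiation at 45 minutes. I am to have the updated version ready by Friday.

Copying over the 45 minutes could have me irradiating rats whose blood is still full of gold. Repeated ultrafiltration may strip out the smallest particles, and renal filtration drops steeply around 6–8 nm. DLS weights diameter to the sixth power, so a 1–2 nm shift can go unseen. The other two matches cannot vouch for clearance either.

I will run both stocks by Taylor dispersion with ICP-MS detection, fitting summed Gaussians to separate particles from fragments. Capillary radius r, mean elution time t and temporal variance σ² give D = r²t/(24σ²). Diameter is kT/(3πηD), with thermal energy kT and viscosity η.

Even if the sizes agree, the animals decide. For each stock at treatment dose, I need at least three tumor-bearing rats at 45 minutes, 1, 4 and 24 hours, and 7 days. I will assay gold in blood, tumor, kidney, liver, spleen and in-field tissue, then pick a time when tumor remains loaded but blood and nearby levels are low. The evidence comes from one formulation in mice, so these measurements must show whether it applies here.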